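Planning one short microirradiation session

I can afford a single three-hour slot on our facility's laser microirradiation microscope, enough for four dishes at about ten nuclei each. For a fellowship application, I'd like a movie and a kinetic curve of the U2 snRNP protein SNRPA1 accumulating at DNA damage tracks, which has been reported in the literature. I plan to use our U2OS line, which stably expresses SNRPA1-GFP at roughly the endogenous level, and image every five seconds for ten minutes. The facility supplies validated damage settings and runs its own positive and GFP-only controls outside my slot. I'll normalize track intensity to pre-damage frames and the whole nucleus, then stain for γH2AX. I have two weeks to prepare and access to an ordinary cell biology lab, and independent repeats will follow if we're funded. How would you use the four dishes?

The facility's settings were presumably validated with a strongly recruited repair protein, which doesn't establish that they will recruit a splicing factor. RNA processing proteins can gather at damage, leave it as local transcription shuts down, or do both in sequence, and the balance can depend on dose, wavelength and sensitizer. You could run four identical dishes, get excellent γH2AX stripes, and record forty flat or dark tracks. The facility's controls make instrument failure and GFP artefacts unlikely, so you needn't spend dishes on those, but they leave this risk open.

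You can address the settings beforehand by comparing them with the published ones. Yet even with the right damage, will your cells have any SNRPA1 to spare? Near the endogenous level, most of it is probably occupied in the splicing machinery, and changing the laser dose is unlikely to fix that. There is a real risk that the untreated line shows almost nothing, so I'd spend the dishes on making more protein available.

Keep one stable dish as the vehicle baseline. Treat two more for about an hour, one with a transcription inhibitor such as DRB and one with a splicing inhibitor such as spliceostatin A, since either may free SNRPA1 and reveal a stripe. Make the fourth a transient transfection giving a few times your line's expression, which supplies a surplus without relying on either drug.

Image five or more nuclei per field to fit the slot. Plot all four curves and take the movie from the condition with the clearest accumulation, labelled with its treatment or expression level.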